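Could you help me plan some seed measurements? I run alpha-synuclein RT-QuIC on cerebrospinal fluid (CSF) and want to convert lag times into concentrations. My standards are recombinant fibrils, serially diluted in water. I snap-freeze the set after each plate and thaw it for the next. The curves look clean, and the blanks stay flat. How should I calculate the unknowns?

Replace the standards before calculating anything. Fibrils frozen after dilution in water can seed markedly faster after one thaw, and faster still after five. Weak dilutions change most, so the slope shifts and your unknowns can read too low. Fibrils diluted in CSF show no obvious freezing effect.

1. Store concentrated stock in single-use aliquots and dilute it on the day. Log freezing before and after dilution separately.
2. Prepare the calibration series in seed-negative CSF.
3. Spike one dose into several donors' negative CSF and into water. CSF can accelerate or inhibit seeding, and laboratories differ, so you need your own measure of direction and spread. Allow extra run time.
4. Score lag blind as the last reading before fluorescence leaves baseline. Fit lag = a − b × log10(concentration) over the straight region.
5. Calculate concentration = 10^((a − lag)/b), treating comparisons between donors as approximate.

Evidence for the freezing effect is limited. Check yours by running both diluents' series together after zero, one and five cycles, with unseeded controls.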